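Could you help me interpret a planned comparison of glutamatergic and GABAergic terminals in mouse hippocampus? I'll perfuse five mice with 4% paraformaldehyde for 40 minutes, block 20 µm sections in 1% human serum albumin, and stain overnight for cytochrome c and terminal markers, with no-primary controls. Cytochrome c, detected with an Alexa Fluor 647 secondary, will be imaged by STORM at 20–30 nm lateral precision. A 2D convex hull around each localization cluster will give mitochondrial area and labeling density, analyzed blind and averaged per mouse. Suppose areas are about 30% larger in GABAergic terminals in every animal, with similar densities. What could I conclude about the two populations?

Your hull traces fluorophores on antibodies bound to accessible cytochrome c, so the first question is whether that outlines the mitochondrion. If labeling filled less of the organelle in glutamatergic terminals, equally sized mitochondria could look different. A 30% area difference is about 14% in linear dimensions, or roughly 55 nm on a 400 nm profile, and that shortfall would have to be specific to one terminal type. Cytochrome c occupies the intermembrane space and cristae throughout the organelle, and a convex hull ignores internal gaps. Small edge errors from antibody size and localization precision should be shared by both populations. Labeling sparse enough to shrink one group's hulls that much would probably also lower its density, which you don't see.

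I also considered whether other signals could enlarge the GABAergic hulls. Stray localizations or two merged mitochondria can stretch an outline, but they tend to add empty space, giving lower densities and visibly lobed or straggling clusters. Your no-primary controls cover background from the secondary, and genuine mitochondrial clusters should stand well above it. If the true sizes were equal, I would expect matching areas or an apparent enlargement with diluted density, so this is an unlikely explanation for your result.

You could reasonably conclude that mitochondria in the sampled GABAergic terminals have about 30% larger projected areas, with similar cytochrome c labeling per unit area and therefore roughly 30% more labeling per mitochondrion. That supports larger organelles, with no evidence of denser labeling. Because localizations count blinking events in a projection, they are a relative measure and don't give concentration per volume. Greater respiratory capacity per mitochondrion would be a plausible hypothesis, while the size difference stands as a finding for the terminal populations your markers identify.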